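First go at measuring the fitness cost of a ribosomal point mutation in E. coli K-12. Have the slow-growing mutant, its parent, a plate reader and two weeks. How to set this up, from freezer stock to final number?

Measure the maximum exponential growth rate of both strains side by side, and report the cost as one minus the ratio of mutant to parent rates.

On day one, streak both from the freezer onto LB without antibiotic. Once colonies appear, start six overnight cultures per strain from separate colonies, giving the mutant longer if needed. Choose typical colonies, because unusually large ones may carry compensatory mutations, and confirm the mutation by sequencing.

Dilute each culture 1:1000 into the same batch of warm medium and load three wells of 150 to 200 microlitres per culture. Intersperse the strains across the inner wells, and fill the edges with sterile medium to limit evaporation. Include blanks, and read OD600 every 5 to 10 minutes for 18 to 24 hours at 37 degrees with shaking. Use the first run to check for lid condensation and clumping, then do three runs on separate days from fresh colonies.

Subtract the blank and plot the natural log of OD against time. Fit the straight portion, often around OD 0.02 to 0.1, using the same rule for both strains. The slope is the growth rate, and doubling time is 0.693 divided by it. Average the wells for each culture, then calculate one ratio per day. Report the mean with a 95% confidence interval across days, since wells aren't independent replicates. For example, rates of 1.2 and 1.6 per hour give a relative growth rate of 0.75 and a cost of 25%.

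Use any spare days to repeat in M9 glucose, as ribosomal costs often shrink in poorer medium. If the difference is only a few percent, or you want lag and survival included, a 1:1 competition against a neutrally marked parent is better. For a visibly slow mutant, growth curves should be enough.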